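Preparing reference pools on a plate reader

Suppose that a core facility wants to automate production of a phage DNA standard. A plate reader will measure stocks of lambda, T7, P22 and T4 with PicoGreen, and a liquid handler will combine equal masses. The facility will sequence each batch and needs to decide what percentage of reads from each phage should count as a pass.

One of these four genomes, T4, carries glucosylated hydroxymethylcytosine. In pools balanced by Qubit, it takes roughly two to three and a half times its nominal read share after single-stranded ligation, possibly because the modification hinders dye binding. A pass mark centered on 25% could therefore reject correctly dispensed batches. PicoGreen need not behave as Qubit does, so begin by checking the stock.

RNase-treat and clean T4 and lambda together, then read both by NanoDrop, Qubit and the plate assay. Divide T4's NanoDrop-to-Qubit ratio by lambda's to obtain k. Express each dispensed amount as Qubit mass, multiply T4's by k, and divide each value by the new total. Equal Qubit masses with k = 3 would predict 50% T4, a first estimate that may be off twofold.

Prepare the libraries by single-stranded ligation, since multiple displacement amplification all but erases T4. Require the three ordinary genomes to keep their proportions among themselves, and give T4 its own acceptance range, starting from the prediction and checked against the first batches.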